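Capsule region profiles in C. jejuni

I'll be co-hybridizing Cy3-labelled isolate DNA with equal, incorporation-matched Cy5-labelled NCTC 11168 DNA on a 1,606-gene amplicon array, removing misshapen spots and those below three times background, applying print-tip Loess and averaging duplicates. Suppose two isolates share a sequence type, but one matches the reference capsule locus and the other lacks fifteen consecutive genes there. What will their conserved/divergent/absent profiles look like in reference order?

A reference capsule fragment diffuses across the slide, pairs with its amplicon and stays through the washes. Where the isolate carries the same gene, Cy3 fragments arrive alongside it in similar numbers. Where the gene is missing, the Cy5 fragment binds almost alone, giving a strongly negative log2 Cy3/Cy5 ratio.

That spot must then survive filtering. Its reference signal remains bright, so it would be discarded only if the isolate channel also had to exceed three times background. Applying the threshold to Cy5 preserves it. Loess could flatten the signal if missing genes dominated a print-tip group at a given intensity, but fifteen genes are under 1% of the array and are normally spread among tips, so a robust fit should barely move.

In reference order, the matching isolate will read conserved across the capsule locus, with ratios near zero. The other will show a block of about fifteen absent calls between conserved flanks. An occasional gene may read divergent through cross-hybridization or overlap with a deletion boundary. Elsewhere, both should be largely conserved and similar, although other variable regions may differ. The shared sequence type reflects only seven housekeeping genes, and any replacement capsule genes unrepresented on the array will be invisible.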